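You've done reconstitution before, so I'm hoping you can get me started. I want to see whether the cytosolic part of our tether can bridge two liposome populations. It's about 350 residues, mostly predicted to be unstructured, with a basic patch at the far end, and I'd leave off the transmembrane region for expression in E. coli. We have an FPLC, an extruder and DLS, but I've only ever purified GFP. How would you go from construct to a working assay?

I would anchor the fragment to one liposome population through an N-terminal His tag, replacing the transmembrane region, and let the basic patch capture a second, acidic population. I'm assuming the patch is C-terminal. Add a short C-terminal Strep tag to select full-length protein, since proteolysis is your main risk, and clone a version lacking the patch alongside.

Grow 1 to 2 litres of BL21(DE3) to an OD600 of 0.6 and induce with 0.3 mM IPTG for three hours at 30 °C. Lyse cold in 50 mM HEPES pH 7.5, 500 mM NaCl and 20 mM imidazole with protease inhibitors and nuclease. Run nickel affinity, Strep affinity and gel filtration, ideally in one day, then snap-freeze aliquots. Cation exchange is a good alternative second step, especially if a high A260 reveals bound nucleic acid. Disordered proteins elute early and run large on gels, so confirm the mass by mass spectrometry. Check for tryptophan or tyrosine before relying on A280.

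Make population A from 95% DOPC and 5% DGS-NTA(Ni), and population B from 75% DOPC, 20% DOPS and 5% PI(4,5)P2. Dry thoroughly, hydrate to 1 mM lipid in 25 mM HEPES pH 7.5 and 150 mM NaCl, freeze-thaw five times and extrude 21 times through 100 nm filters. Keep EDTA, DTT and imidazole out of the assay.

Mix 50 µM lipid of each population, record a DLS baseline, then add 50 to 500 nM protein and follow size for 20 minutes. Bridging should give particles several hundred nanometres across or larger. Test each population alone with protein, the mixture without protein, neutral B liposomes and the patch deletion. Reversal with 250 mM imidazole distinguishes tethering from fusion.

If nothing happens, check binding to each population by flotation. If B clusters alone, lower the protein concentration or preload A and remove unbound protein. Should the nickel linkage prove troublesome, couple a unique N-terminal cysteine to maleimide lipid.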